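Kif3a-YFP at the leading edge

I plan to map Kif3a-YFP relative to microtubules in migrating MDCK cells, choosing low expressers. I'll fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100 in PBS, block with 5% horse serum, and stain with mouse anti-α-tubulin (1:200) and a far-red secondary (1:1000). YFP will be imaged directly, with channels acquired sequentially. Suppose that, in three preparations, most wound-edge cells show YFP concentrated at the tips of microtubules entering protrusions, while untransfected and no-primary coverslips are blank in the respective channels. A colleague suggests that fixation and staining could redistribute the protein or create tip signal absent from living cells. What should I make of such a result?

Paraformaldehyde crosslinks proteins to their neighbours, largely holding them in place before Triton opens the membranes. Your Kif3a signal comes from YFP itself, and the antibodies label only tubulin, after fixation, so they have no plausible way to cluster Kif3a. Sequential imaging with a far-red dye makes bleed-through negligible, and any leakage would trace whole microtubules anyway. The blank coverslips exclude appreciable autofluorescence and nonspecific secondary binding.

For your colleague to be right, fixation would have to gather dispersed protein specifically onto microtubule tips in protrusions, in most cells and in three preparations. Fixation can lose some soluble or weakly bound protein, which could sharpen or weaken an existing accumulation, but it is very unlikely to build that pattern. Choosing low expressers also limits aggregation, and tips are a natural destination for a plus-end-directed motor.

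You can take the result at face value: Kif3a-YFP concentrates at the tips of microtubules entering protrusions in migrating MDCK cells.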